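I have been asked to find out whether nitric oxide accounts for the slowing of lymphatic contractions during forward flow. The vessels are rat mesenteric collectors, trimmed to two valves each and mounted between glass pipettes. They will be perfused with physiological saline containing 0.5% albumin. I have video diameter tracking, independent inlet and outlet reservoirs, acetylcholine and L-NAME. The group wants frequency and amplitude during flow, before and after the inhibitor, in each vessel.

First I should check whether these vessels are likely to respond at all. Rat mesenteric segments with three or four valves seldom do at gradients up to 4 cmH₂O, probably because their resistance keeps shear low. Flow is Q = ΔP/(pipette resistance + vessel resistance), and wall shear is 32μQ/(πD³), where μ is viscosity and D is internal diameter. Such segments usually need 1 mM luminal L-arginine, which competes with L-NAME and forces blockade into a separate group.

Mine have two valves. Most segments that short respond in ordinary albumin saline, so the requested paired design is right, and I will run it without a supplement.

1. I will use resistance-matched pipettes with tips near 100 µm outer diameter and equilibrate each vessel for 45–60 minutes at 3 cmH₂O and 37°C.
2. While superfusing with albumin-free saline, I will record at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each. I expect frequency to fall by roughly half.
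3. I will return to 3/3, allow up to ten minutes for recovery, and keep vessels that regain at least 75% of baseline amplitude.
4. I will add 100 µM L-NAME to the bath for 20–30 minutes and repeat the sequence. I will avoid 1 mM, which gradually weakens contractions even without flow.
5. I will express frequency and amplitude relative to each run's own 3/3 baseline and compare the runs within vessels. Loss of inhibition after L-NAME would support native nitric oxide dependence.

If a vessel ignores flow on its first run, I will check it with 1–10 µM acetylcholine before any L-NAME goes in. Healthy endothelium should give about a 30% drop in frequency. The expected response sizes rest on limited evidence, so my first few preparations will show me what this rig delivers.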